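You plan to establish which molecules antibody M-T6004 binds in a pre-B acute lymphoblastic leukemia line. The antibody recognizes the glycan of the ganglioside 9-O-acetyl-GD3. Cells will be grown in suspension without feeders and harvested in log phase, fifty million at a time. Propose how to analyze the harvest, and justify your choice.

Model answer: Contamination by stromal antigens is the usual concern, but these cultures contain no feeders.

More important, the reagent sees only a small part of its named target. Such parts can remain detectable after harsh processing, so excluding a method on expectation can discard real information. Formalin, for example, looks likely to spoil antibody staining of loose bacterial capsule, yet polyclonal binding can survive and even improve, probably because the capsule is held in place.

Here the method likely to be excluded is the Western blot. An analysis confined to lipids could find only lipids, and would make the antibody seem more selective than it is.

Protein-bound 9-O-acetyl sialic acid can survive electrophoresis and transfer, and M-T6004 detects many proteins in pre-B leukemia extracts, including sialylated nucleolin near 100 kDa and a band near 75 kDa. Cell staining thus cannot be assigned solely to ganglioside. I would lyse in 1% Triton X-100 at pH 7.4, blot with M-T6004, and confirm nucleolin by immunoprecipitating it and blotting again. I would seek the ganglioside separately by lipid mass spectrometry, avoiding alkali.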